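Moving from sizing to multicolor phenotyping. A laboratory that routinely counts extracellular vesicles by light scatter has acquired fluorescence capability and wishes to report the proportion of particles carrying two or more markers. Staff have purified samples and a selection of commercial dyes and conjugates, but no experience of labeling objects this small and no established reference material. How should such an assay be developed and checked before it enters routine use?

Develop each label as a single stain, combine them only when each works alone, and validate the panel against samples of known composition. First confirm that the instrument measures both colors on the same particle, since separate positive percentages do not establish colocalization.

Begin with two abundant markers, such as CD9 and CD81, using bright, photostable, well separated fluorophores. Freeze single-use aliquots of one large EV preparation as an in-house reference.

Titrate each antibody at a fixed particle concentration. A reasonable start is 0.1 to 10 µg/mL with 10^10 particles/mL for an hour at room temperature in the dark. Spin antibodies at about 17,000 g for 10 minutes beforehand, because aggregates resemble EVs. Choose the lowest concentration on the plateau, then reduce free label by dilution or size exclusion.

The essential controls are these:

- Buffer, unstained EVs and reagents without EVs reveal background, including particles formed by lipid dyes.
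- Isotypes, or preferably knockout EVs, test specificity.
- Single stains measure spillover, and comparison with the full panel exposes competition or quenching.
- Detergent, such as 0.1 to 1% Triton X-100, should remove most vesicular events.
- Separately stained EVs, mixed just before reading, reveal false double positives.
- Serial dilution should lower counts proportionally without changing percentages.

Even labels with different targets can interfere and hide double positives. Concanavalin A, for example, can suppress MitoLite signal when they are added together, so incubate with MitoLite first. Other pairs may tolerate mixing, but if a channel's positive fraction falls below its single stain, try adding that label first and recheck both.

Check channel alignment with multicolor beads and, where possible, calibrate intensity in standard units. For sequential tracking measurements, read the most easily bleached dye first.

Validate with mixtures of positive and negative EVs, then run triplicates over at least three days with two operators. Set acceptance limits beforehand, for example a coefficient of variation below 20%, and compare several samples by an independent method. Single-vesicle imaging suits this purpose and is also the fallback for dim markers.

In routine use, include the reference and blanks in every run. Following MISEV2023 and, for cytometry, MIFlowCyt-EV, report the denominator, size range and detection limits, because vesicles carrying only a few copies may score negative.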